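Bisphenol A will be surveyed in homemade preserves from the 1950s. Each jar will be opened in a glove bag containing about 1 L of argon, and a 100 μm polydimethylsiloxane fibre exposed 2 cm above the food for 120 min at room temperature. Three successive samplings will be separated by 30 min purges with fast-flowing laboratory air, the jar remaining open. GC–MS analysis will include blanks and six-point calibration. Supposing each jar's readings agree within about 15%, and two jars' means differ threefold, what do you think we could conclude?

You could conclude that the two jars really differ, by about threefold, in the bisphenol A they deliver to the fibre, provided the peaks are clearly above the blanks and within the calibrated range. That gap is far larger than the 15% spread, and the three samplings can be averaged as technical replicates.

One might wonder whether repeated extraction and purging would drain an open jar, making later readings lower. For that to matter, each cycle would have to remove an appreciable fraction of the bisphenol A present. This can happen with volatile aroma compounds, but bisphenol A has an extremely low vapour pressure at room temperature and overwhelmingly stays in the food. Even hundreds of litres of air would carry away a negligible share, and a fibre with less than a microlitre of coating, held above the surface, removes very little. Each sampling therefore draws on essentially the same reservoir. The agreement among readings fits this, since heavy depletion would produce a marked fall from the first to the third. Any drift hidden within 15% could not account for a threefold gap.

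The same low volatility means that signals will be very small, which is why clearing the blanks is a condition. Report each jar's mean and spread as a headspace result. The ratio carries over to concentrations in the food to the extent that the preserves are similar or the calibration is matched to each.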